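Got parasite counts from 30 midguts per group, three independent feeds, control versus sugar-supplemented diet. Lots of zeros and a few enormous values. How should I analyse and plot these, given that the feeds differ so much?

Use a negative binomial mixed model, which handles skewed counts and feed differences.

1. In R's glmmTMB, fit count ~ diet + (1|feed) + (1|feed:diet), with family nbinom2. The last term accounts for mosquitoes sharing a cage. If three feeds make the fit unstable, make feed a fixed effect.
2. Keep the zeros and large values. Check the fit with DHARMa, adding zero inflation only if needed.
3. Analyse prevalence separately with the equivalent binomial model.
4. Plot every midgut, with one panel per feed, on a log(count + 1) axis, showing medians and percentage infected.

Report the fold change with its 95% confidence interval, alongside each feed's result. With only three replicates, a consistent direction across feeds is more convincing than a small p value.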